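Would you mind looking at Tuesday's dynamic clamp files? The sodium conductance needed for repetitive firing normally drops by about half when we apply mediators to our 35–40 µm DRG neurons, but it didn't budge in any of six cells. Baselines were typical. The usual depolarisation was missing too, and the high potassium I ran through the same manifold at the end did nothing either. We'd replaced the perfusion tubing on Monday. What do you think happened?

From your description, your solutions almost certainly weren't reaching the cells, although I haven't seen the files. High potassium should depolarise any healthy neuron regardless of its receptors, so its failure points to Monday's tubing change. The likely faults are these:

- A line may be misconnected, pinched or airlocked, so the cells only ever saw control solution. Trace and prime each line, check that it sits properly in its valve, and confirm that the right reservoir drains.
- The outlet may have moved, sending the stream past the cell or straight to the suction. Reposition it under the microscope.
- Longer or wider tubing may have added enough dead volume that nothing arrived in time. Match the old dimensions or allow for the delay.

Run dye through each line at your usual flow rate and watch where and when it arrives. For exact timing, put an open pipette at the cell's position and switch to diluted bath solution to see the junction current change.

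After flushing, check that high potassium promptly depolarises your first cell, then try fresh mediators on a new coverslip. If potassium works but the mediators don't, check their own line and whether they're sticking to the new tubing. A puffer pipette will get you through meanwhile. Log Tuesday's six as failed applications, and keep their baselines.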